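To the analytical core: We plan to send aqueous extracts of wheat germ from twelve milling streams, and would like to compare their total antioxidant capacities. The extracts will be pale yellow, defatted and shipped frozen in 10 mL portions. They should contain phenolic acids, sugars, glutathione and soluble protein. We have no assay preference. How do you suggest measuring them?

Thank you for listing the constituents. They include several kinds of electron donor, all of which would be oxidised in one tube. In that circumstance the products of one reaction can feed another, and the reading may reflect the combination as much as the amounts present.

The combination that concerns us is glutathione with phenolic acids. We suspect that FRAP would overrate streams with a high thiol-to-phenol ratio, leading you to favour the wrong material. The evidence comes from a few pure compounds, however, and doesn't cover proteins in FRAP.

In those simple mixtures, a thiol with hardly any FRAP response can double a phenol's signal at a 2:1 molar ratio, with some pairs nearing fivefold. The mechanism is unsettled, and corrections based on simple recycling tend to be too small. We regard the excess as measurement bias and propose CUPRAC.

We would combine 2 mL of diluted extract with 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and pH 7 urea buffer, reading at 450 nm after 30 minutes. The urea buffer replaces ammonium acetate to keep your protein dissolved. With protein present, departures from additivity are usually under 10%, though they can be somewhat larger. Please send one spare portion so that we can first check extract and added glutathione, separately and together, at several ratios.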